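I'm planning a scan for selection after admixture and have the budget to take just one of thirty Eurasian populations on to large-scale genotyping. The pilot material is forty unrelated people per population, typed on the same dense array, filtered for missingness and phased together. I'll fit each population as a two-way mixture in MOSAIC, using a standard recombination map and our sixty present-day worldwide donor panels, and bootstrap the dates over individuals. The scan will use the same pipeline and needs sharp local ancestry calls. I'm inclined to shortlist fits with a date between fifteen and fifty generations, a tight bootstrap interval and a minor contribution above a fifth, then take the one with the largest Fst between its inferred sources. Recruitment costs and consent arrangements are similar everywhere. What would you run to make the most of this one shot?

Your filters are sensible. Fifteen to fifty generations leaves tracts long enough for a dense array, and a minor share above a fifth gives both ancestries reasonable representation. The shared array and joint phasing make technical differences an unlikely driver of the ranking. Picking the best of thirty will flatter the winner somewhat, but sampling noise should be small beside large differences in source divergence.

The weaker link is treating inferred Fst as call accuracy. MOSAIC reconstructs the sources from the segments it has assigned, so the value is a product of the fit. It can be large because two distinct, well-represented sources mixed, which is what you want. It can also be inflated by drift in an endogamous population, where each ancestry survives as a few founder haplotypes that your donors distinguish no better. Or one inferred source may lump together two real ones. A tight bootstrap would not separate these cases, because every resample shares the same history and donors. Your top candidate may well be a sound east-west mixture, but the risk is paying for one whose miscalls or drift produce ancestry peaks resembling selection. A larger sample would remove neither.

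Any replacement ranking has to reflect how the calls are made, so I would ask whether your donors look different from the standpoint of each source. Ancestry is inferred from changes in which panels a chromosome copies. Two sources can be far apart yet similarly related to every panel, leaving little signal at a tract boundary. That could easily outweigh differences in divergence among your candidates.

Keep the shortlist, but drop the final Fst ranking. Estimate each source's distance to all sixty panels, and favour fits whose two profiles differ most, as summarised by Rst, and whose expected r-squared is also high. Both come from the fitted model, so test the leaders by simulating their dates and proportions with the entire source populations withheld from the donors. Leaving other members of those populations in would provide ideal proxies that your real sources may lack. Genotype the leader whose calls remain most accurate, provided its pilot shows no broad excess of ancestry variation along the genome suggesting drift.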